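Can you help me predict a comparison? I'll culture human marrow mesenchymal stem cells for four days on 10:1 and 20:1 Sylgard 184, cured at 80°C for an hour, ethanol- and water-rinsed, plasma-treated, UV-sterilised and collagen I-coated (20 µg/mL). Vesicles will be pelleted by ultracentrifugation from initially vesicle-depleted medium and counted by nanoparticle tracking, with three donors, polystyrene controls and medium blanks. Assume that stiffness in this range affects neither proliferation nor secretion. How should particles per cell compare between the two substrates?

Both substrates are the same silicone with the same surface treatment and collagen coating. Their main difference is stiffness, roughly 1–2 MPa at 10:1 and a few-fold lower at 20:1. If that affects neither proliferation nor secretion, equal seeding should give similar cell numbers and similar vesicle output.

The mixing ratio also changes the chemistry a little, since 20:1 retains more uncrosslinked siloxane. Could that harm the cells? Dying cells shed particles that nanoparticle tracking would count, while also lowering your denominator. For this to matter, though, the softer material would have to kill appreciably more cells within four days. Both mixtures set well in an hour at 80°C, and the leftover chains have low toxicity and very little solubility in water. Rinsing removes some surface residue, and plasma treatment with collagen supports good attachment on both. These are ordinary culture formulations, so a meaningful difference in survival is unlikely.

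Subtract the medium blank, divide by the cell count at harvest, and compare the substrates within each donor. Donors may differ considerably in absolute yield, and pelleting and tracking can add scatter of roughly tens of percent, but neither should consistently favour one substrate.

You should find about the same number of particles per cell on both, with a 20:1 to 10:1 ratio close to one.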